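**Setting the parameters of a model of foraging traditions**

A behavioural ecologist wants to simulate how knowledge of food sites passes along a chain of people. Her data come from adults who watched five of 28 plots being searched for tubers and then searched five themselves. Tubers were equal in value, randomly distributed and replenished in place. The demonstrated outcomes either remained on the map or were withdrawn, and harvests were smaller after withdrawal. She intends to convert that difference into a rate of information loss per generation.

Records of this kind arise from two things: what an observer retains and what the observer tries to do with it. Withdrawing the display can alter both. Even after practice, a minority of adults may reproduce the full demonstration, barren plots included. Their smaller harvests enter the mean just as forgetting would, but the consequences along a chain differ. Forgetful learners let a tradition drift, whereas exact copiers preserve it with all its mistakes. A single loss rate can therefore fit the harvests and still predict the wrong history.

Strategies must be assigned before parameters are fitted.

1. Verify that each condition contains the same balance of demonstrations, from zero to five successes.

2. Record productive plots omitted, M, and barren plots repeated, F. Graph both rates for every individual.

3. Identify trials reproducing the entire set, disregarding fully successful demonstrations. Identify trials avoiding the entire set, disregarding wholly unsuccessful ones.

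4. Assign individuals to a copying or avoiding class when the pattern occupies at least half their eligible trials. Examine other thresholds and compare class frequencies between conditions.

5. Establish the chance level. An observer retaining only h successes and guessing the remainder matches with probability 1/C(28−h, 5−h), where C denotes combinations. Three successes give 1/300.

6. Graph errors against h. Copying errors fall to zero at five successes, while forgotten successes continue to cause omissions.

7. Obtain the expected loss, (1−p)M + pF, where p is the probability that an undemonstrated plot is productive. Compare conditions with copiers included and excluded. A difference that mostly disappears implicates that class.

The simulation should then contain these classes of learner, each with its own error rates, in proportions estimated from the data at hand. Evidence on how prevalence carries across tasks is limited, so those proportions should be varied. The gap among non-copiers is descriptive, because withdrawal influences class membership. Giving copiers a particular mechanism requires separate tests of location and outcome recall, together with their own accounts of their aims.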